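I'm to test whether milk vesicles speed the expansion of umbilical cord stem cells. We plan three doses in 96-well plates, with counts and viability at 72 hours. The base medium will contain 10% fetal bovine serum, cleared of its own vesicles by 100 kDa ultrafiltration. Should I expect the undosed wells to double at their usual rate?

My baseline depends on a supplement being just as nourishing after cleanup. Yet purification by size discards helpful material too, and anything added afterwards may simply make up the deficit.

Here the filter would remove most serum protein, including growth factors. The undosed wells may lag, and a milk preparation that partly rescues them could be mistaken for one that improves normal growth.

I can't assume the usual rate, then. Ultrafiltered serum can slow these cells even at 10%, with viability unchanged, although laboratories differ. PEG treatment gives comparable particle removal and about fourfold more remaining protein.

I'll bring serum to 10% PEG 6000, chill it overnight at 4°C, spin for 30 minutes at 1,500 × g and sterile-filter the supernatant. It has only been shown to support growth at 5%, so I'll start there. Before dosing anything, I'll compare 72-hour counts with those in dilution-matched untreated serum and a PEG-only control.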